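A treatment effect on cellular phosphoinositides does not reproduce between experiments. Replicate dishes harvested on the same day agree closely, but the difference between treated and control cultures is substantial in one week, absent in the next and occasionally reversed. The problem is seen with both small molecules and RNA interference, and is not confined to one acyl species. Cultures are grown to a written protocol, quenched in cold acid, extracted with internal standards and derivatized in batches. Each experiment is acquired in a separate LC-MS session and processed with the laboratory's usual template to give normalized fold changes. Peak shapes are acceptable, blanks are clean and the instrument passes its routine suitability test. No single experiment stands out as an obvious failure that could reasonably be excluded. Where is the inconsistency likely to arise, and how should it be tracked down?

The likeliest source is culture state, such as confluence, time since feeding or serum lot, which same-day dishes share. Next is processing treated and control samples in separate blocks, which turns quench delays, derivatization differences or drift into apparent effects. A variable denominator or template error could also reverse results.

Start by recalculating two conflicting experiments by hand from raw areas, checking sample labels, internal standards, denominators and run order. Then reinject their retained extracts together, randomized. If the disagreement disappears, acquisition is responsible. If it persists, it arose in culture or preparation.

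To separate those, freeze quenched pellets from three independent weeks, recording confluence, feeding times and target engagement, and process them in one randomized batch. Agreement implicates preparation, while continued disagreement implicates culture or harvest. Include aliquots of one reference cell pool in every future batch.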